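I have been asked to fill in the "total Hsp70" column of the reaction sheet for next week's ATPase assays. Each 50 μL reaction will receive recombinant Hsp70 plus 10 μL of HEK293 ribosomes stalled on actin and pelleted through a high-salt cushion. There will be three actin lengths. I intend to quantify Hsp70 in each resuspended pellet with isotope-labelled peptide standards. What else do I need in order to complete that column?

Does it matter where the Hsp70 sits? It would if I were reporting how much of it binds nascent actin. With luciferase, salt-washed human ribosomes keep a steady amount of Hsp70 across chain lengths, and its crosslinks go to eL24 on the large subunit. Before crediting actin with a similar signal, I would want a chain-free control and evidence of direct contact.

But my column asks for the total in the reaction, and that sum is the same wherever the molecules are bound. The peptide standards give me just the quantity I need. Subtracting the signal from empty ribosomes would remove protein that really is in the tube, and a crosslink map could not change the answer.

Adding 10 μL to a final 50 μL is a fivefold dilution. Total Hsp70 is therefore the measured stock concentration divided by five, plus the final concentration of recombinant Hsp70, with both in the same units. I will measure the three stocks separately and enter their full contributions on the sheet.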